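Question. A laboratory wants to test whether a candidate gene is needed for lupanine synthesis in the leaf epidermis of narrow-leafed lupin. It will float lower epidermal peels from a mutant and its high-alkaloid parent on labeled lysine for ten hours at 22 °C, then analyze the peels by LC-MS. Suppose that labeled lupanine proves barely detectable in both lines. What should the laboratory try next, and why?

Model answer. Both samples are excised tissues expected to function for hours on their own. When a preparation itself deteriorates or changes, it can erase the signal in test and control alike. Their agreement then reveals nothing about the difference under study.

Epidermis from this species loses nearly all its alkaloids within six hours in medium, although it is a major producer in the leaf. The ten-hour float could therefore make the parent look as inactive as a true biosynthetic mutant. The laboratory might wrongly decide that the gene makes no difference, or that it has chosen the wrong tissue. Since cell death, metabolism and export are all possible explanations, neither adding more label nor analyzing the medium is a dependable fix.

The next experiment should leave the epidermis attached throughout labeling. Whole detached leaves of each line should receive 5 mM labeled lysine continuously through the petiole. At 0, 6, 10, 18 and 24 hours, at least three per line should be peeled and the fractions frozen immediately.

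The parent's epidermis should gain labeled lupanine ahead of the remainder, in both amount and percentage. If the gene is needed, the mutant's should accumulate much less despite receiving comparable labeled lysine. Imaging at 6 and 10 hours should then help distinguish failed local synthesis from failed import.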